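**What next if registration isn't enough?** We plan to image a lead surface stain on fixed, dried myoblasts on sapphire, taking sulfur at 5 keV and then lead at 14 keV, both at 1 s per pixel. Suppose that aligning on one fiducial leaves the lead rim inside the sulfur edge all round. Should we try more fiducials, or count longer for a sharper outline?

**Best answer:** You're matching sequential images of something that absorbs energy while being imaged. Such an object can change shape, and landmarks beside it won't follow the change.

Drift would displace your rim to one side. An inset all round would fit contraction, which even fixed, dried cells can undergo at 5 keV, and it could pass for stain penetration. More fiducials can't repair that. If dose is responsible, as seems plausible, counting longer could worsen it.

Start with unexposed cells and photograph them. Run the 14 keV label map first, then finish at 5 keV with as short a dwell as gives a usable outline. Shrinkage isn't seen consistently across labs, so test the explanation with a second photograph. If the cell is smaller, reduce the dose further or take its outline from the first photograph.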